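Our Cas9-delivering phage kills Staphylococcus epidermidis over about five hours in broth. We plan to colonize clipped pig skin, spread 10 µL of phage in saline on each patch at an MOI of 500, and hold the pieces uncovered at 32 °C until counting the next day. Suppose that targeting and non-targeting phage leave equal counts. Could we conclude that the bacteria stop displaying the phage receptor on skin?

Consider how much your treatment asks of the cell after it arrives. The phage supplies instructions, and the bacterium has to build what kills it. Whenever an agent depends on its target's own activity, surroundings that halt that activity can make successful delivery look like failed delivery.

Your cells need about five hours, while a thin film of saline on uncovered skin will last a small fraction of that. They could have normal receptors, take up the DNA and still survive. Equal counts therefore wouldn't establish receptor loss, and you might spend months looking for another phage needlessly.

With S. aureus on intact mouse skin, a liquid dose dries in about 15 minutes and can produce no detectable killing even at your MOI, probably because the bacteria need water to express Cas9 and its guide. Allowing time for adsorption may not be enough. For your species on pig skin this is only a suspicion, so test it directly.

Run both phages in saline and in hydrogel, mixing each 10 µL dose into about 40 µL of sterile, water-based gel without antimicrobials. First confirm that the gel spares both phage and bacteria, and that patches stay moist for at least your five hours. Within each vehicle, subtract mean log₁₀ CFU with targeting phage from that with non-targeting phage. Killing in gel alone would point to the vehicle, whether through moisture or better contact. Pursue the receptor if killing also fails on patches that you have kept wet.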